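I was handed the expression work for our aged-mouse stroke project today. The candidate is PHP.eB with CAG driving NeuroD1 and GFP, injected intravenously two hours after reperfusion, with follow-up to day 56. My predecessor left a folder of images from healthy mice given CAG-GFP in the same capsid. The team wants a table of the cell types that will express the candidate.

Can I fill the table from that folder? It is missing two things, the stroke and NeuroD1. This capsid crosses endothelium, and ischemia can turn vessels from a minor labeled population into a major one. Repeating GFP in stroke mice would still mislead me, because NeuroD1 can push the vascular share back to almost nothing. I have little basis for assuming how large either effect is with CAG or old animals.

So my essential group is aged stroke mice receiving the candidate itself, intravenously, at our dose and two-hour delay. Age-matched stroke and healthy GFP groups will help me interpret it. I also need independent lineage tracing in case identities shift.

I'll take days 3, 7 and 56 to catch transient expression. My panels will pair GFP with NeuroD1, CD31, NeuN, GFAP, Iba1, Olig2 and Ly6A. Treatment might shrink the infarct, so I'll tabulate densities beside percentages for core, border and contralateral tissue. Before I write "negative" in any row, I'll check that population for cargo RNA and vector genomes.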